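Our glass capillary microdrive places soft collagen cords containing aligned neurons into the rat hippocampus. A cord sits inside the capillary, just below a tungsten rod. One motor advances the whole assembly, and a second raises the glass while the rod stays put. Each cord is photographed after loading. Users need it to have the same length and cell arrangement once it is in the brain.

1. Cap the loaded capillary with sterile, close-fitting polymer tubing whose heat-sealed end has three lengthwise slits. Uncapped glass can admit tissue while advancing, crumpling the cord against the rod.
2. Rehearse in gel, since experience with this approach is slight and glass may chip.
3. Reach the target, immobilise the capillary, and lift the tubing until its seal splits. Waiting until now keeps tissue out.
4. Raise glass and tubing with the rod stationary, so the cord is never pushed.
5. Examine the first implants immediately, before degeneration can mimic crushing.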